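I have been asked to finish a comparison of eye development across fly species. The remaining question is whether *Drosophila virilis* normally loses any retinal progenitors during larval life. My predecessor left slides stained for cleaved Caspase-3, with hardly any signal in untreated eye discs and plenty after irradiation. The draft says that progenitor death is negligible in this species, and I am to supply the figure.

I should try anti-cleaved Dcp-1 before keeping that sentence. In *melanogaster*, Caspase-3 staining can catch induced death yet miss normal death, so the irradiated slides cannot vouch for baseline sensitivity. Dcp-1 sometimes reveals dying cells ahead of the furrow, but labs differ, and I must check *virilis* myself.

I will stain untreated siblings separately with each antibody, starting Dcp-1 at 1:200 and confirming that it reacts in this species. Then I will measure the labeled fraction of the anterior eye field. Two blank stains would justify only "little apoptosis detected."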